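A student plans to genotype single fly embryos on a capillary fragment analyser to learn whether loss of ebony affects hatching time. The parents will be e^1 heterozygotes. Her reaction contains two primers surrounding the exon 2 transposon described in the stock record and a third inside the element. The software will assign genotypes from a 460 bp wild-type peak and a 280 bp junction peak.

**What should she run first?**

She should test dark homozygous adults, because laboratories' results with e^1 are mixed. A 460 bp peak rules out her design.

**Why might precise sizing still misclassify embryos?**

The e^1 chromosome can yield a wild-type-sized product. Homozygotes would then resemble wild types, or heterozygotes if a junction also amplifies.

**What should she use instead?**

She should choose e^11, which lacks detectable Ebony protein despite elevated mRNA. After locating its roughly 500 bp deletion, she should flank it and verify that known heterozygotes give two peaks about 500 bp apart.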